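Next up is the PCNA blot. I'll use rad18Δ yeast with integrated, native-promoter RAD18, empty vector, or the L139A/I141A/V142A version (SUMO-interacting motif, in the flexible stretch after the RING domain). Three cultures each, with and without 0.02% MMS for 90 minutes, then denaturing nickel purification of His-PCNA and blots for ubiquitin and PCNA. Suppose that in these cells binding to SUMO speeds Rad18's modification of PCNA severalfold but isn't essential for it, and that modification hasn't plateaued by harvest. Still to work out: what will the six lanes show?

Let's ask what separates mutant from wild type besides SUMO binding. Promoter and integration are matched, but three alanines could lower the amount of Rad18, and normalising to PCNA wouldn't cancel that. To mimic a severalfold slowdown, we'd need a substantial loss of protein. Substitutions in a flexible stretch outside the RING have little fold to disrupt, so that is unlikely, and a Rad18 blot of the inputs would confirm it.

Could recovery differ? We capture PCNA through the same tag in every strain, and denaturation stops deubiquitylation, so losses should largely cancel. Since modification hasn't plateaued, the mutant also won't have caught up by harvest.

We therefore expect little or no ubiquitylated PCNA in the three untreated lanes, with perhaps a trace in wild type. With MMS, wild type should give clear monoubiquitylated PCNA and higher ubiquitin conjugates, empty vector essentially none, and the mutant the same bands as wild type but distinctly weaker, plausibly by severalfold. Unmodified PCNA should be similar throughout. The PCNA blot may also show SUMO conjugates, even with empty vector, which we can distinguish by their absence from the ubiquitin blot.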